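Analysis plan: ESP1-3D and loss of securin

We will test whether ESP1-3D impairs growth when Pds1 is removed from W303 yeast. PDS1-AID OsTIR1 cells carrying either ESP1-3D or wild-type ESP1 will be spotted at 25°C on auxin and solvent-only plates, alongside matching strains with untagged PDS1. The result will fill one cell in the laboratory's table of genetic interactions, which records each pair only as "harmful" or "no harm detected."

Choice of background. A securin degron can mislead when growth is used to decide whether a separase allele is more or less active. Depleted cells have excess separase activity, and esp1-3A partly rescues them even though it harms pds1Δ cells. Assigning a direction therefore requires calibration with extra wild-type ESP1.

This table asks only whether ESP1-3D is harmful. That allele impairs growth in both the degron and the deletion, so either background answers the question, whatever explains their disagreement over 3A. We will use the ordinary interaction test, with no added calibration series or deletion strain.

Procedure.

1. We will grow three independent isolates of each of the four genotypes without auxin, maintaining selection for any plasmids.
2. Cultures will be adjusted to equal density and diluted in ten-fold steps.
3. All four genotypes will be spotted together on a plate containing 500 µM indole-3-acetic acid and on a matched solvent plate.
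4. Plates will be kept at 25°C and imaged on the second and third days.
5. A reader unaware of the genotypes will record the last dilution showing growth and the relative colony size in each row.

Comparisons. The primary comparison is ESP1-3D against wild-type ESP1 in the degron strain on auxin. The same pair without auxin, and the untagged pair on auxin, will show any cost of the allele when securin is present. A plate will be repeated if the untagged wild-type control grows poorly, or if the depleted reference is too faint for a further loss to be visible.

Decision. If ESP1-3D consistently reduces growth after depletion by more than it does with securin present, we will enter "harmful" and list PDS1-AID as the background. Otherwise, we will enter "no harm detected."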